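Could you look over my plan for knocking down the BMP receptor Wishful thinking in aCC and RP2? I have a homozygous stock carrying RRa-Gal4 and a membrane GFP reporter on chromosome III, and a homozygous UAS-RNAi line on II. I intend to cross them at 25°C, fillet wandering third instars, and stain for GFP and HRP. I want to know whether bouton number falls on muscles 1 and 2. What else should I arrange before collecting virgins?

Only one parent supplies the driver, so every larva will carry a single copy. In third instars, one copy of this driver-GFP chromosome labels essentially only aCC, on muscle 1. Two copies add RP2, with terminals on muscles 2, 9 and 10. Your cross could leave muscle 2 looking normal simply because RP2 was barely targeted.

Call the driver-GFP chromosome D and the RNAi insertion U.

1. Use double balancers to build U/U; D/D.
2. Cross this stock to D/D and dissect the U/+; D/D offspring. Inheriting D from both parents is the essential change. If you later use a hairpin on III, recombine it onto D in females, confirm all the transgenes, and cross the recombinant to D/D.
3. If parents remain balanced, select larvae using Tubby or fluorescent balancers. Avoid an unmarked backcross, in which only a quarter of the offspring have both U and two copies of D.
4. Raise D/D controls without the hairpin alongside them, matching driver and reporter dosage. Muscles 9 and 10 cannot serve as untargeted controls in these animals.
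5. Stain a pilot batch of the final genotype at your chosen stage and temperature. Look for RP2 posterior to aCC in the nerve cord, and record the fraction of hemisegments with GFP terminals on each muscle.
6. Confirm knockdown in each neuron separately. Count only boutons traceable to that neuron, since these muscles receive several inputs.

The dosage effect rests on qualitative imaging of one stock, and other labs' results are mixed, so include single-copy larvae in your pilot. Missing GFP in those larvae does not exclude weak or earlier Gal4 activity in RP2. Do not substitute warmer rearing or antibody amplification for the second copy without testing it.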